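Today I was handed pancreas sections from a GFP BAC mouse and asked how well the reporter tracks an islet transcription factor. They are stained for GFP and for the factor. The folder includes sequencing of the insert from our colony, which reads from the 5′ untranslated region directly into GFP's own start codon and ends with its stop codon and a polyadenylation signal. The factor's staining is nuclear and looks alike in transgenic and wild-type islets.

Can I take the overlap at face value? It becomes circular when a reporter keeps an in-frame piece of the native protein that the antibody binds. Our sequence shows no native codons attached to GFP, and the normal nuclear staining agrees with that. The two stains therefore report different molecules, and ordinary counting is right. I will score single confocal planes, include dim nuclei, and report double-positive cells as a fraction of GFP-positive cells and as a fraction of factor-positive cells.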